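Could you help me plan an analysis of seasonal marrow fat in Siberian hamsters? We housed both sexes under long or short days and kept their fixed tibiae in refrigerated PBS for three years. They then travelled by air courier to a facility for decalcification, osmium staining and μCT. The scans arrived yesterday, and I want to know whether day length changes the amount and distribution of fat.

Start by establishing which bones still contain their marrow. Mouse tibiae with similar histories can split along the proximal shaft and leak, so thresholding underestimates proximal and total fat enough to mask real effects. Distal fat is spared and cannot vouch for a specimen. The cause is unsettled and hamsters may differ, so test this directly.

Have someone code the scans. Before drawing contours, adjust contrast to reveal the cortex and go through every cross-section. Call a bone ruptured when a broken wall accompanies lost or protruding marrow, disregarding fine vascular canals and mere weak staining. Tally ruptures against photoperiod, sex and handling.

Next, measure above and below the tibia-fibula junction with a single threshold, multiplying stained marrow voxels by voxel volume. Within each sex and photoperiod, see whether ruptured bones read lower than intact ones proximally and overall, but alike distally.

Draw proximal and total conclusions from intact bones only, as normalising to cavity volume restores nothing. Keep sound distal regions if they agree, display ruptured bones separately and state each region's sample size. A group with no intact bones provides only lower bounds for proximal and total fat.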